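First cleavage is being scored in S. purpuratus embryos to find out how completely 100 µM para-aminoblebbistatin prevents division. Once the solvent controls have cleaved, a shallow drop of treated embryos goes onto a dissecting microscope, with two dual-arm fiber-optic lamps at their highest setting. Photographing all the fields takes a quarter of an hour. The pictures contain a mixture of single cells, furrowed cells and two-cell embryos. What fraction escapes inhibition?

A hasty count would blame the drug for divisions that the photography may have started. Although this inhibitor is called photostable, 5–7 minutes of intense white light can release its block without washout. Arrested embryos already have myosin and actin at the equator, which probably explains why they constrict so promptly.

Let d be the fraction that divides in darkness, and let r be the fraction of the remainder that divides because of illumination. The observed fraction is then

F = d + (1 − d)r.

The question asks for d, but the pictures supply F. These agree only when r is negligible, and one count cannot determine both unknowns. The experiment must therefore be repeated with the light removed.

1. Vortex the stock rapidly into calcium-free seawater to give 100 µM. Treat embryos about 60 minutes before cleavage at 10–15°C.
2. Cover the culture with foil. This is the step that removes r.
3. Follow timing in a separate dish of solvent-treated siblings.
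4. After they divide, withdraw 200–300 µL of treated culture at intervals, photograph it briefly in dim transmitted light, and discard it. Do any fixation under dim light too.
5. Score completed divisions to obtain d, and record furrows separately. Elongation, slight constriction and two nuclei are compatible with arrest.
6. Photograph another small sample, illuminate it fully for 5–7 minutes with the drug present, and image it again to obtain F. Monitor its temperature, and measure d in dark siblings of the same age and temperature.
7. Calculate r = (F − d)/(1 − d). Repeat with several exposures to find a safe viewing time and a reliable release time.

You must measure r on your own equipment, because the evidence for release is qualitative and limited to this species. Drug inactivation is inferred, heating may contribute, and the threshold and wavelengths are unknown.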